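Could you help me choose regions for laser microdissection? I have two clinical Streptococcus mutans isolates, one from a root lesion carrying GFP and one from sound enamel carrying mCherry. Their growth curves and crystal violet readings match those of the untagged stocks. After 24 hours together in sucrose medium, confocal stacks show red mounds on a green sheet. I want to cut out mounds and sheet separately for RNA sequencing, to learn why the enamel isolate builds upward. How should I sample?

Your enamel isolate has only been seen in red, so the mounds could belong to its construct. An mCherry construct can clump one S. mutans isolate and spare another, and matching growth and biomass cannot exclude this. The evidence is only qualitative, but check before paying to sequence a possible artifact.

1. Make GFP and mCherry versions of both isolates.
2. Grow all four singly, beside both untagged parents, in three or more independent experiments.
3. Apply one spectrally separate counterstain throughout and image at least five sites per sample. Compare growth form, coverage, aggregate size and thickness.
4. Discard versions that consistently differ from their parent beyond replicate variation.
5. Mix a passing pair 1:1, keeping the total inoculum unchanged. If all four pass, grow both color assignments. If no pair passes, change reporter or vector.

If the enamel parent lies flat and only its red version piles up, your planned sequencing would describe a labeling effect. If mounds persist with validated strains, collect mounds and adjacent sheet as pairs from each independent biofilm.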